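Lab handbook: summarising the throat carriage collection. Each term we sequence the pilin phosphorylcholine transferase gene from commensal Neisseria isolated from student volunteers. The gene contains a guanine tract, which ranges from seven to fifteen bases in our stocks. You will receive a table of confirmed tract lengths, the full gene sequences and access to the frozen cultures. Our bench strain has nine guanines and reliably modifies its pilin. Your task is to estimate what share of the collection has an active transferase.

1. Give frame and function separate columns. An extra codon preserves the frame but alters the protein, and even one added glycine can disable an enzyme.
2. Enter ON for nine-base alleles that otherwise match the bench strain, since that protein is proven.
3. Enter OFF where the difference from nine is not divisible by three, unless the frameshift comes late enough to spare the enzyme.
4. **Enter twelve and fifteen as "in frame, function unresolved".** Counting them ON could inflate the total by every isolate carrying them. Do not assume OFF either, because evidence for this sensitivity comes from one enzyme.
5. Blot several independent isolates per unresolved length beside active and frameshifted controls. Resequence those cultures, since tracts slip. Denature samples, since sugars can hide the antibody target, and confirm pilin is present, since it switches independently.
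6. Call consistently positive lengths ON and consistently negative lengths OFF. If isolates disagree, inspect other pathway genes.
7. Meanwhile, report a range from ON/total to (ON + unresolved)/total, so readers see what remains untested.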